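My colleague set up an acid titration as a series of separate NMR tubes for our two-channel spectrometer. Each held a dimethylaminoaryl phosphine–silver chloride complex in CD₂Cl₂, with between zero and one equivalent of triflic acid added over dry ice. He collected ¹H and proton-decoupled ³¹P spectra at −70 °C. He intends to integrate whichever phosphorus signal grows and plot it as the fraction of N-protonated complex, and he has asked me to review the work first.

A new phosphorus signal demonstrates bound silver when it shows Ag–P coupling, and growth with added acid is no substitute for that evidence. Triflic acid can strip silver even at −70 °C, because AgCl precipitates and phosphorus takes the proton. His plot could therefore measure decomposition.

He should look for a decoupled ³¹P singlet paired with a ¹H doublet split by roughly 500 Hz, which indicates phosphonium. Ag–P coupling can be almost the same size, but it survives proton decoupling, so two channels suffice.

I recommend repeating the series with 4 M HCl in dioxane, added cold, up to 0.25 µL per µmol of complex. Chloride apparently binds silver and keeps it on phosphorus in a soluble ammonium dichloroargentate zwitterion. HBF₄ is untested but probably behaves like triflic acid.

He should start at −70 °C and warm any sample with a featureless signal to −60 °C and then −50 °C, seeking a broad doublet alongside an N–H near 10 ppm. Further warming risks decomposition. This window comes from one ligand, so he should repeat a spectrum to check stability before integrating.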